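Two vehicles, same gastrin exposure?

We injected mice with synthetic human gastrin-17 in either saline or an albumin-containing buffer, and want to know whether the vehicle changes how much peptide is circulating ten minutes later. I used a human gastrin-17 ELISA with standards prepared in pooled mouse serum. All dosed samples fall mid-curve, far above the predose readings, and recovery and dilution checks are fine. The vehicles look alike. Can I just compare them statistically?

**Best answer:** Yes, go ahead. A human kit deserves suspicion when the question concerns the mouse's own gastrin, since it may overlook even established hypergastrinaemia. In that situation you would test animals known to have high levels and move to a mouse-validated radioimmunoassay if they failed to stand out. Your analyte is the human peptide you injected, so your standards and spikes test the right molecule in the right serum. Run a Welch comparison on log concentrations, convert the result to a ratio, and see whether its interval excludes differences that would matter.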